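Dear colleague,

Calcofluor plates are meant to reveal yeast that have regained wall chitin, since the dye inhibits their growth. On rich medium, a moderate dose catches full recovery but can miss partial recovery, which a buffered synthetic medium exposes.

Similarly, touch sensitivity in rats is measured by pressing with graded filaments until the animal flinches. A set chosen for paws often stops short of the force that a feeding rat's chin needs. Both tests, tuned on easy responders, can leave a real response invisible.

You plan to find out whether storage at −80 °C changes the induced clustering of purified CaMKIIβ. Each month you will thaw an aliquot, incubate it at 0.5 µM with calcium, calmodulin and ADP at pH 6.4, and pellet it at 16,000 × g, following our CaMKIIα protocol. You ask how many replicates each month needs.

Your setting also comes from another target, and replication cannot rescue a signal held at background. The spin is your dye dose or filament, and β is your reluctant responder. Its clusters largely stay suspended at that force, probably being smaller or looser, so every month could look alike despite real deterioration.

Unlike the yeast worker, you should simply strengthen the test. Pre-clear the stock at 100,000 × g for 45 minutes, then spin induced and non-induced reactions at 100,000 × g for 30 minutes, all spins at 4 °C. Pilot this with fresh β, and choose your replicate number from the scatter in the induced increase.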